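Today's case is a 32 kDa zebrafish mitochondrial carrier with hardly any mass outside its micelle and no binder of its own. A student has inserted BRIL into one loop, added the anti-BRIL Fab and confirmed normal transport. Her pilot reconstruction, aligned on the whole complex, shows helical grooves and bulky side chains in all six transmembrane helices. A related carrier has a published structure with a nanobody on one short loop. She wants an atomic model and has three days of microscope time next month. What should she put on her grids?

She should use the sample she already has. Recall when a BRIL fusion lets us down. Its junctions can bend even when they are predicted to be continuous helices. The software then aligns on the Fab, and we get a crisp Fab beside a smeared membrane protein. In that situation, it is worth grafting a relative's nanobody-binding loop onto the target and enlarging the nanobody with a universal anti-nanobody Fab.

Now look at where her detail lies. She sees side chains in all six helices of the carrier itself. If the carrier were swinging appreciably against the marker, averaging would have erased them. Her junction is rigid enough, and a new chimera would cost time while fixing nothing.

So she prepares the same complex, confirms that it coelutes, freezes grids and collects the full dataset. She refines as usual, follows with local refinement around the carrier, and builds into the density. As with any fusion, she reports the insertion site as engineered and draws her conclusions from the native regions.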